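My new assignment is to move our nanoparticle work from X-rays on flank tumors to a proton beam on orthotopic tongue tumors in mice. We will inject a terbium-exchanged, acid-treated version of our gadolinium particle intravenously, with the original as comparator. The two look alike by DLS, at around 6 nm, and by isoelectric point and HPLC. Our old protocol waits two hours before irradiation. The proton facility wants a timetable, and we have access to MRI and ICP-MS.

I should leave the delay unassigned until I have Taylor dispersion sizes and a new time course for both particles. Processing can deplete the smallest particles, and kidney filtration declines sharply across roughly 6–8 nm. DLS favors large particles so strongly that it can hide a 1–2 nm change. Our matching results therefore leave room for much slower clearance.

1. I will run the pair side by side by Taylor dispersion with ICP-MS detection and fit a sum of Gaussians to distinguish particles from fragments. For each component, D = r²t/(24σ²), where r is capillary radius, t is mean elution time and σ² is temporal variance. Diameter follows as kT/(3πηD), using thermal energy kT and viscosity η. Agreement will not excuse me from animal work.

2. I will give the treatment dose in the tongue model and sample at 1, 4 and 24 hours and 7 days, plus our old two hours, with at least three mice per particle per time. Each metal gets quantified in blood, tumor, kidney, liver, spleen and oral tissues in the beam. MRI can bridge gaps, but exchange alters gadolinium per particle and hence signal.

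3. For each particle, I will select a time when tumor content is still high and blood and normal oral tissue levels have dropped. This is the decisive step. The tumor peak can coincide with heavy circulation, which risks boosting dose to healthy mucosa. If clearance happens between samples, I will add times.

4. I will compare tissue metal ratios with the injected ratio. Agreement supports stability without proving it. Increased liver uptake calls for liver enzymes and histology.

5. If the delays differ, I will include groups irradiated at the same delay before attributing anything to terbium.

Support for this approach is limited to one formulation in subcutaneous tumors, and the size mechanism is unproven. The facility's timetable must come from my own curves.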